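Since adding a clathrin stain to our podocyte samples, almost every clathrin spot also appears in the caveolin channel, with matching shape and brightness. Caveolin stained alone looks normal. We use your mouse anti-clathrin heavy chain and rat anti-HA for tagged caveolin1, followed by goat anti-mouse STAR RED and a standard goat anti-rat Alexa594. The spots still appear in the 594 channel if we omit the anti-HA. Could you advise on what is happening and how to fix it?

Most likely, your goat anti-rat secondary is binding the mouse anti-clathrin. Mouse and rat IgG are similar enough that standard secondaries often recognize both, which explains why the spots persist without anti-HA.

Switch to a highly cross-adsorbed anti-rat Alexa594 whose datasheet specifically lists minimal reactivity with mouse, starting at about 2 to 4 µg/mL. Use a rat-adsorbed anti-mouse as well, to prevent the reverse problem. Adsorbed secondaries can be dimmer, so you may need to titrate.

The less likely cause is STAR RED signal appearing in the 594 channel. To distinguish them, stain two coverslips with anti-clathrin as the only primary, giving one just the anti-rat and the other just the anti-mouse STAR RED. Spots in the 594 channel on the first confirm cross-reactivity. Spots there on the second indicate crosstalk, so excite the dyes sequentially by line and restrict 594 detection to about 600 to 630 nm.

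If you need to stain before new antibodies arrive, complete the anti-HA and anti-rat steps first, wash well, fix for 10 minutes in 4% formaldehyde, quench, and then stain clathrin. This often helps, but it needs the same controls. Otherwise, use a rabbit anti-HA with a cross-adsorbed anti-rabbit secondary.

Don't measure colocalization in the existing double stains. Once the problem is fixed, omitting anti-HA should leave only background in the 594 channel.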